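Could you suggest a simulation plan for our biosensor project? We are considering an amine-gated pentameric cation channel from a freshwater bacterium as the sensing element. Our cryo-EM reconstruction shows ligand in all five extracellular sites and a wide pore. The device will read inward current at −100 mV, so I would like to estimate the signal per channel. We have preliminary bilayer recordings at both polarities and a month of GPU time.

The standard setup pins the backbone to the cryo-EM model, which also pins any overly tight gaps between the extracellular subunits. If those gaps feed the pore, you could predict a fraction of your real signal and a rectification that does not exist.

Spend the first part of your allocation on four microsecond-long runs with no field. Ease the backbone restraints off completely beforehand, and retain the ligand with 0.25 kcal/mol/Å² distance restraints. Watch each domain's RMSD, the water in the pore and the width of every entrance.

When these stop drifting, nominate at least two typical, still-open conformations. Only then reapply backbone restraints, at 5 kcal/mol/Å², using those conformations as references. Simulate them and the original model at 0, ±100 and ±250 mV (field = voltage/box height), in triplicate for 150 ns. Net charge moved per unit time gives the current.

Treat your signal estimate as rough, since the procedure is established for only one mutant channel, and test each direction against your bilayer data. Should the pore collapse, try holding just the pore during relaxation, although that fallback is untested.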